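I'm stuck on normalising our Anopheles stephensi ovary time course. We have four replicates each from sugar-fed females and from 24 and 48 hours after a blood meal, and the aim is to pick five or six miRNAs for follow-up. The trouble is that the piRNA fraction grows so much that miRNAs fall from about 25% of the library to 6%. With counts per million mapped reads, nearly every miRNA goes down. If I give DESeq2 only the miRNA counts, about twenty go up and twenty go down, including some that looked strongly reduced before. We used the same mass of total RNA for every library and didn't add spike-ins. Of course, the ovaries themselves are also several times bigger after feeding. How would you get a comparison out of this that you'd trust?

I'd use the miRNA-only DESeq2 analysis to choose candidates, then measure those per ovary by RT-qPCR. Counts per million mostly reflects dilution by piRNAs: falling from 25% to 6% makes a typical miRNA look about fourfold lower. DESeq2 removes that shared shift, so its results mean up or down relative to the typical miRNA. Neither gives amounts per ovary, and with that much growth, a miRNA that falls in both could still be steady or rising.

Keep miRNAs with at least ten reads in four libraries, run a likelihood ratio test across the three time points, and get shrunken fold changes against sugar-fed. Check that replicates cluster and that the bulk of well-expressed miRNAs sits around zero on the MA plots. Then repeat with TMM in edgeR as a sensitivity check. I wouldn't normalise to rRNA or tRNA fragments, which vary with both feeding and degradation.

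Pick candidates with an adjusted p below 0.05, at least a twofold change under both methods, a hundred or more normalised reads at their peak and agreement across replicates. Any that rise even in counts per million are particularly good bets. If you recorded RNA yields and ovary numbers, multiplying counts per million by yield per ovary gives a rough guide, although it assumes small RNAs remain a constant share of total RNA.

For validation, collect four fresh pools per time point with a fixed number of ovary pairs, say ten. Add the same amount of a synthetic spike-in, such as cel-miR-39, to each lysate before extraction, using enough lysis reagent for the largest ovaries. Assay your candidates alongside two or three miRNAs that were flat in DESeq2. Normalising to the spike gives amounts per ovary pair, while normalising to the flat miRNAs tests the sequencing result. Report both, since together they separate selective regulation from growth. I'd only resequence with spike-ins if the global change in miRNAs becomes a question in itself.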